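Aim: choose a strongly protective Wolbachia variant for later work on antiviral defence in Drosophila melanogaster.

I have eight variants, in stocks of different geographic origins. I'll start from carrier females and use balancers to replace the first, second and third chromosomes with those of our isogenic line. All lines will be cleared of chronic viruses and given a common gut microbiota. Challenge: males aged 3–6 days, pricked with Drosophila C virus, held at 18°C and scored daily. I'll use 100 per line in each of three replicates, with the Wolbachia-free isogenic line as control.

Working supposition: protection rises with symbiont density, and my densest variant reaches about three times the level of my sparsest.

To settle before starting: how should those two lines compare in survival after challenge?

Balancer replacement was devised for nuclear genes, and it gives you matched flies only insofar as the relevant differences lie on the chromosomes replaced. Wolbachia survives your crosses because it travels in the egg, but so do each stock's mitochondria. Variant and mitochondrial haplotype will therefore stay linked, and the small fourth chromosome is also uncontrolled.

To reverse your comparison, those leftovers would have to rival the effect of a threefold difference in symbiont density. That is unlikely. Wolbachia protection against Drosophila C virus is large, whereas mitochondrial haplotypes within melanogaster are closely related and should have modest effects on an acute lethal infection. They could matter for a near tie, which you could settle by challenging tetracycline-cured versions of the finalists after their microbiota has been restored and a few generations have passed.

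Temperature also deserves a thought, since cool rearing can lower Wolbachia density and weaken protection. Holding adults at 18°C after pricking is a different matter: they start with their symbiont load established, and the slower infection helps spread the survival curves. Rear all lines at about 25°C and compare densities in males of the challenge age.

On your supposition, the densest line should survive clearly longer than the sparsest, with both likely to outlast the Wolbachia-free control. Expect later median death, by several days as a rough estimate depending on dose, though survival need not scale threefold. Your design should resolve that difference, and the densest variant is the sensible leading candidate.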